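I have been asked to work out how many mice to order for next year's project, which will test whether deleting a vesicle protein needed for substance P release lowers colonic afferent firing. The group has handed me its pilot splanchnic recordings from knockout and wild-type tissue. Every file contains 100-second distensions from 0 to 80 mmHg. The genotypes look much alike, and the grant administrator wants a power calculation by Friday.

I could put that tiny difference into the calculation, but would these ramps show a loss of release at all? Such short stimuli carry no detectable substance P component. I might order a huge colony to measure almost nothing.

I need a pilot with sustained, high pressure, where the peptide accounts for about a third of the response. I will infuse at 1 mL/h with 10 µM each of atropine and nifedipine, take two stable references to 40 mmHg, and then run one ramp to 120 mmHg lasting about 10 minutes. My measure will be the area under the curve of evoked firing, scaled so that the second reference's peak increase equals 100%. I must check that the genotypes have similar compliance and reference responses.

That one-third figure rests on slender evidence, so I will compare wild-type tissue given vehicle or 10 µM aprepitant to see whether my rig recruits NK1 signalling. I will then calculate numbers from the new variance, allowing for a smaller knockout effect. Friday's estimate will have to be provisional.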